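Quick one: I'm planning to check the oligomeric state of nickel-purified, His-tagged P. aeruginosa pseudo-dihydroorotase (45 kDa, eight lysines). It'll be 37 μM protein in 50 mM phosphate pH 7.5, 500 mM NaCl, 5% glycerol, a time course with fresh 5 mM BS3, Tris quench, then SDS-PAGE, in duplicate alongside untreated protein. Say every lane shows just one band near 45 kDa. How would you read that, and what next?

A single 45 kDa band is what a monomer would give, but SDS also separates the subunits of any noncovalent oligomer that BS3 failed to link. The question is how likely that failure is with this protein.

The chemistry looks fine. Phosphate at pH 7.5 is compatible, and 5 mM fresh BS3 is roughly a 15-fold excess over your 0.33 mM of protein amines, counting the N-terminus. The difficulty is geometry. BS3 has an 11.4 Å spacer and needs accessible amines on neighbouring subunits, with their alpha carbons within roughly 25 to 30 Å. Eight lysines in about 410 residues is around 2%, roughly a third of the usual frequency. With so few, a perfectly stable dimer could easily have no suitable pair. The reagent would just cap the lysines or link them within one chain, leaving the band near 45 kDa. Longer incubations and duplicates would reproduce that failure, and a known oligomer as a positive control would only confirm that the BS3 works.

I'd next run SEC-MALS in the same buffer, which measures mass without depending on lysine positions or molecular shape. Expect about 45 kDa for a monomer and 90 kDa for a dimer. Load a few concentrations, including one high enough that the eluting peak approaches 37 μM, because dilution on the column can separate a weak complex. Sedimentation velocity at 37 μM would also answer it, and a calibrated size-exclusion column is a useful first look. If you care about the physiological state, repeat at about 150 mM NaCl, since 500 mM can alter association.

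I'd record the gel as "no crosslinked species detected" and leave the oligomeric state open until you have a mass in solution.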